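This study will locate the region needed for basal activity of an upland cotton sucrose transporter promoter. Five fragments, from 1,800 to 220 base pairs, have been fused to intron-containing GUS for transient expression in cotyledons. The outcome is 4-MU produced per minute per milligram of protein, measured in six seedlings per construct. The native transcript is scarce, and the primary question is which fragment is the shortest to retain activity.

All constructs will be delivered in LBA4404, with a same-strain promoterless value subtracted. We expect roughly tenfold more signal than with GV3101, which could make weak fragments appear inactive, and fourfold more than with EHA105. Because these estimates are thinly supported, a pilot will check them. LBA4404 and Silwet L-77 both increase wound-responsive transcription, so Silwet will be omitted and GhWRKY40, normalized to GhUBQ7, compared with untreated seedlings. Any activity loss accompanying removal of wound or defense motifs will be retested using EHA105 with 0.01% Tween 20 before being attributed to basal regulation.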